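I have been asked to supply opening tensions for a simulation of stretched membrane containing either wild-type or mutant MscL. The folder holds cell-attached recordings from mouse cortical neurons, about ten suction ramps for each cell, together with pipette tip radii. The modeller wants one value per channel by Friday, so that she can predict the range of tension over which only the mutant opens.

I should calculate tension only from full responses, the large, low-noise currents that close abruptly on release and often emerge after repeated suction. Early flickery, partial responses can start at similar pressures in both channels, which could erase the very range she wants.

I'll classify waveforms blind to variant and pressure, then average full thresholds per cell, never filling gaps with partial ones. Those pressures enter τ = γ + rP/2, with adhesion γ = 0.0016–0.0037 N/m, tip radius r in metres and suction P in pascals. The evidence is limited, so I'll request excised patches to check agreement.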